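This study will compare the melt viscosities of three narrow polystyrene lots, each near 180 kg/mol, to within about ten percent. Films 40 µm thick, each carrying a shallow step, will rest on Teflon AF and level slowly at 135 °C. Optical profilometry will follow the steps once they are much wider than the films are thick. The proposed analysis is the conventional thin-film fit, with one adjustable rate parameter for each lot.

The deciding step is to compare the film thickness h₀ with three times the slip length b. Long polystyrene chains slip on Teflon AF with b near 350 nm, which speeds levelling severalfold in submicrometre films. At 40 µm, however, the estimated factor 1 + 3b/h₀ is only about 1.03, well inside our tolerance, so no silicon reference is needed.

We will fit the heights h to the no-slip equation, ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³], and report each viscosity as surface tension divided by v.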